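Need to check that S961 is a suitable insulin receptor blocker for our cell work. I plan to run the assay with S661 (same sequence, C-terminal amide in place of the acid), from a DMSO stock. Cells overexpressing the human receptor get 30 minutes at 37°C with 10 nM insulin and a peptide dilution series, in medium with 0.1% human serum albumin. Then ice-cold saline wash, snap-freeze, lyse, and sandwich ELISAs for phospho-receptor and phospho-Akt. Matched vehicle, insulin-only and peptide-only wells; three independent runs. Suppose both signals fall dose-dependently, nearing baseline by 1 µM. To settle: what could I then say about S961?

The inference rests first on whether the amide behaves like the acid. Amidation removes one negative charge at the end of a peptide of about 43 residues, leaving both receptor-binding motifs and the disulfide loop intact. Such a change can matter greatly in a short hormone whose terminus sits in a binding pocket. Here, binding is spread over two extended motifs, and both forms are established high-affinity antagonists. A small potency shift is possible, but the loss of orders of magnitude needed to make S961 useless is very unlikely.

I also considered whether the handling could imitate blockade. DMSO can affect signalling and oxidize free thiols, but your vehicle is matched and the peptide's cysteines are already paired. Albumin limits loss to plastic, and any binding or disulfide exchange with it would reduce apparent potency, not create inhibition. The cold wash and freezing are common to all wells, while washing removes most free peptide before the ELISAs. A parallel fall in phospho-Akt also makes interference with one receptor antibody an implausible explanation.

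Finally, these peptides can show partial agonism at low nanomolar concentrations in some cells and readouts. Your peptide-only wells test that for the signals you are measuring, and near-baseline values at 1 µM would leave little room for it at a blocking dose.

You could therefore say that S661 blocks insulin-stimulated receptor and Akt phosphorylation, and that S961 should do the same with similar potency, making it a suitable blocker for this work. Around 1 µM should give near-complete inhibition against 10 nM insulin under these conditions. Report the measured IC50 as belonging to S661, and confirm your working dose when you first use S961, especially with more insulin, different cells or longer incubations.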